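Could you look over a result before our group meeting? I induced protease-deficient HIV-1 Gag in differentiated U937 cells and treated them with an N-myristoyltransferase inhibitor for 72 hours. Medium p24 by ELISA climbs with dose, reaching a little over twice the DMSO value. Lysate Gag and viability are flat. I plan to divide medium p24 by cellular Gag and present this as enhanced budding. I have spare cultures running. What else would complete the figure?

A slide claiming enhanced budding would probably have the direction backwards. Your ELISA adds together Gag in particles and free Gag. Without myristate, Gag fails to assemble but can apparently still escape into the medium, so p24 may rise even as particles vanish. Dividing by lysate Gag does nothing to separate the two pools.

Use the spare cultures this way.

1. Verify reduced labeling with a clickable myristate analog at your nontoxic doses.
2. Centrifuge the medium for 10 minutes at 3,000 g, and reserve some for ELISA.
3. Pellet the remainder through 20% sucrose (about 120,000 g, one hour, 4°C), and blot the same fraction of every pellet. This is your budding measurement.
4. Plot total, pelleted and cellular Gag, each as treated divided by DMSO. Label the ELISA panel "total supernatant p24".

I expect the pellet band to fade as the ELISA rises. If a lane is empty, spike treated medium with DMSO medium and spin again, which should bring the band back. Soluble release remains an inference until you assay the liquid above the sucrose.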